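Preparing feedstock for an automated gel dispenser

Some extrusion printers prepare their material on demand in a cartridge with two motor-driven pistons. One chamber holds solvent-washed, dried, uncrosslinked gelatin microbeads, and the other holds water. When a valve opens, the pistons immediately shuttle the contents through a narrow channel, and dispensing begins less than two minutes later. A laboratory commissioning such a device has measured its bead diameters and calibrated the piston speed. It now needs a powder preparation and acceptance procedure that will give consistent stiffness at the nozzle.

The key decision is how the powder is dried. Shear in the channel bonds beads whose surfaces have hydrated, so water must get in early in the program. Unheated high vacuum looks like a harmless way to strip solvent, but it slows wetting severalfold. The motor then probably delivers many of its strokes before the beads can adhere.

1. Lay the washed beads in a thin layer with good ventilation. Allow 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity.
2. Weigh them to confirm that the mass has settled, and close the container without applying vacuum.
3. Pipette 20 µL of water onto a sample. It should vanish in around a second. A lot can pass the weighing and still fail here.
4. Charge the chambers with 400 mg of beads and 1.6 mL of water. Run 100 complete cycles at one per second and 25 °C.
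5. Transfer the gel directly to parallel plates and record its storage modulus at 25 °C, 1 Hz and 0.5% strain. Establish a reference value for the cartridge, since its shear may differ from that of syringes.
6. If absorption is slow or the gel is soft, run three cartridges immediately and three after the beads have spent 60 minutes in water. Recovery after the pause identifies hydration as the limit. Program that pause for the affected lot, and by default for any vacuum-dried feedstock.

Keep cycle count, headspace and bead diameter fixed throughout. A volume of air equal to the water can increase stiffness roughly tenfold, and coarser beads can give much softer gels.

This guidance rests on limited evidence from a single porcine gelatin, and the molecular cause is unknown. Use steps 3 and 6 to assess freeze-drying, moderate vacuum, humid air or desiccant storage. Crosslinked beads may behave differently.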